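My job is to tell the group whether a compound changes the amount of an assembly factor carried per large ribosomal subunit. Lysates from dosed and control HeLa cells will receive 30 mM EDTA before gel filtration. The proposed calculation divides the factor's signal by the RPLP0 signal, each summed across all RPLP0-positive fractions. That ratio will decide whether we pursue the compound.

What catches my eye is RPLP0 serving as the denominator after EDTA. On a column, part of it elutes without any 28S rRNA, so its positive fractions include material that is not 60S. My ratio could count free factor as bound. I will save the full elution from both samples, measure rRNA throughout, and compare the blots with it. A protein earns marker status only by following its rRNA. For the compound decision, I will use factor signal per intact 28S rRNA within the 28S peak, reporting it as binding that survives EDTA.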